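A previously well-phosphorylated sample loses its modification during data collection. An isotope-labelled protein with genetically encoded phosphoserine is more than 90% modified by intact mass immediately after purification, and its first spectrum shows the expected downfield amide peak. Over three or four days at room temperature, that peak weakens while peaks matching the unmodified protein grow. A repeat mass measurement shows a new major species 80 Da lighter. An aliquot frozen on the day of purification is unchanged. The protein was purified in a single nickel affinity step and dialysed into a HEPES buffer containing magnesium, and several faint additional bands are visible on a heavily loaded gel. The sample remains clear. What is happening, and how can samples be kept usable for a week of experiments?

The sample is almost certainly being dephosphorylated by a trace E. coli phosphatase carried through the nickel step. Phosphoserine is chemically stable for much longer than this near neutral pH, and magnesium activates many phosphatases.

The lasting fix is further purification. Wash the nickel column thoroughly with 20 to 40 mM imidazole, cleave the tag and pass the protein back over nickel if possible, then run ion exchange and size exclusion, keeping everything cold. Ion exchange can also remove protein that has already lost its phosphate.

Leave magnesium out unless the protein needs it, and add 1 mM EDTA if it has no essential metal. Using 20 to 50 mM phosphate buffer and 5 to 10 mM sodium fluoride gives further protection, though both can precipitate with magnesium and phosphate may compete at phosphate-binding sites. Use filtered buffer with 0.02% azide to prevent microbial growth, and match the original pH, since the phosphoserine peak is sensitive to it.

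Before committing more labelled protein, incubate small portions of the frozen aliquot at room temperature with and without EDTA plus inhibitors, and compare masses after three days. Protection confirms the diagnosis and may make the existing stock usable.

During collection, record a short HSQC daily. If slow loss persists, lower the temperature or use a freshly thawed aliquot for each long experiment.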